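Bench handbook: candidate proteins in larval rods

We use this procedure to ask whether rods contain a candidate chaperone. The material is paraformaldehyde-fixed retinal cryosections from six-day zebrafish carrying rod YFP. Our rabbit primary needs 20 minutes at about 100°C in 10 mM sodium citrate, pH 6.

Most people reach for anti-rabbit 488, expecting boiled YFP to go dark like GFP. It can outlast both boiling and borohydride.

1. Image unstained sections before and after retrieval at staining exposure, because outcomes vary between labs.
2. Retrieve a non-transgenic sibling alongside to define background.
3. Unless YFP reaches background, detect the chaperone in far-red, since green rods could be showing reporter alone.
4. Omit the primary on a transgenic slide. Real chaperone signal should vanish, while surviving YFP still marks the rods.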